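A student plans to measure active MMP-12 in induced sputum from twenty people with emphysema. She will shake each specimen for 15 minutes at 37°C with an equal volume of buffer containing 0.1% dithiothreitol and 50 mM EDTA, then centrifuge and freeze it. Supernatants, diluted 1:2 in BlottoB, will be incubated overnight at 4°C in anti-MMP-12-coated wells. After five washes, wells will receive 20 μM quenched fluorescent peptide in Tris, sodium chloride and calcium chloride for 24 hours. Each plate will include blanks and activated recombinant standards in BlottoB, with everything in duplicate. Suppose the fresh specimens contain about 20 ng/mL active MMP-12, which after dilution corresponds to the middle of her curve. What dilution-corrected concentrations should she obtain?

I start with 20 ng/mL of active enzyme. Processing halves that and BlottoB halves it again, so about 5 ng/mL should reach the well. But MMP-12 needs a catalytic zinc, along with structural zinc and calcium, and I have to follow those metals as well as the protein.

The first step exposes it to 25 mM EDTA at 37°C. That is a large excess over the few millimolar, at most, of divalent metals I would expect in sputum, so the enzyme should be stripped and inactivated. Dithiothreitol also binds zinc and could harm the capture antibody, though that is secondary here. Centrifugation and freezing leave the EDTA with the enzyme, and about 12.5 mM remains during overnight capture. Calcium from a milk-based diluent would not reliably protect it, because EDTA binds zinc far more tightly. The antibody may still capture the protein, but it will be capturing inactive enzyme.

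Would five washes reverse this? They remove the EDTA, but the chelated zinc leaves with it. The substrate buffer supplies calcium and no zinc. Trace zinc contamination could reactivate some enzyme over 24 hours, but a correct answer would require nearly complete recovery after prolonged loss of the metals that stabilise its fold, and I would not expect that. Meanwhile, the standards never meet EDTA, so they will give a convincing curve that conceals the loss.

I expect her results to be far below 20 ng/mL, probably near the blank or below quantification, and multiplying by four will not repair them. She should omit EDTA and disperse the sputum in cold saline or the least dithiothreitol shown to preserve activity. She should then check recovery of active MMP-12 spiked in before processing, using standards in matching buffer. Adding zinc after washing might partly rescue existing samples, but would need its own recovery test.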